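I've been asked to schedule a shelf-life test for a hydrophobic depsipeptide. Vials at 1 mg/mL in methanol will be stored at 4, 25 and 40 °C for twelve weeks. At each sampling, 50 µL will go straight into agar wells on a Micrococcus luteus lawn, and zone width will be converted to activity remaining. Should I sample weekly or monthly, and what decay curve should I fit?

Either schedule assumes that less compound always means less response, yet I'm starting with a poorly soluble substance at high concentration. Materials like that can respond more strongly as they thin out. In dye-displacement binding assays, soap-like compounds can give a signal that rises and then sinks with dose, probably because the dye gets trapped in clusters.

Each of my wells starts with 50 µg. If that lies beyond a peak, fresh material could look dead and decay could enlarge the zones. I might even recommend the worst storage temperature.

The dose response therefore comes before the calendar. A hydrophobic peptide can give a maximal zone at one dose and none at ten times that dose. Nobody knows why, or how commonly. I'll first test fresh stock at 0.05, 0.5, 5, 50 and 100 µg in 50 µL, then define both limits of activity with twofold steps. Stored samples will be diluted onto the rising portion and read against fresh standards, with no calibration fitted across a decline. I'll sample weekly at first, and choose a decay model from those estimates.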